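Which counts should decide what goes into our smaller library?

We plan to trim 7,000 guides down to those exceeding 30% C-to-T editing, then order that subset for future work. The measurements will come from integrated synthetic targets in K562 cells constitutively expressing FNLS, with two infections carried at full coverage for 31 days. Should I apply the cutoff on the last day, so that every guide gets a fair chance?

Best answer: That risks throwing away good guides. In these cells, average editing drops and replicates diverge from about three weeks after infection, even at full coverage, so your cutoff would act on depressed, less repeatable values.

Save pellets as you passage, including on days 10, 14 and 17. Keep guides with at least 100 reads in each of those samples, and total their edited and overall reads across the three days within each infection. Recheck replicate agreement, then merge. Leave out later harvests and order the guides that exceed 30% in that pool.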